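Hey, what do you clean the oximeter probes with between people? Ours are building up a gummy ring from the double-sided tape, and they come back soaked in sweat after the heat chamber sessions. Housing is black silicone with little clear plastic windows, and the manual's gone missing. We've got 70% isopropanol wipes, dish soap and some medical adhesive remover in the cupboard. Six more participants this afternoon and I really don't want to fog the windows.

Use a drop of dish soap in lukewarm water for the whole probe face, and keep the isopropanol for the silicone. A brief wipe is fine on many probes, but alcohol can craze some clear plastics, especially acrylic, and you don't know which yours are.

Between people, unplug or switch off the probe and roll off the tape residue with a gloved thumb, or lift it by dabbing with fresh tape. Wipe away the sweat with a soft, well-wrung soapy cloth, then one dampened with clean water, keeping the connectors dry. Go over the silicone with an isopropanol wipe, steering around the windows and keeping it wet for the contact time on the packet. Blot the windows with lens tissue and let everything dry before retaping. Don't soak the probes or scrub with paper towel.

Any stubborn gum can wait until the end of the day. Soften it under a warm soapy cloth first, and only then try a little adhesive remover on a cotton bud, on the housing alone. Test it on the back, as some removers swell silicone, and wash it off afterwards or the next tape won't stick.

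Soap won't disinfect the windows, so use intact skin only and ask the manufacturer for the manual and approved disinfectants. If you have clear film dressing or cling film, a fresh, smooth layer over the probe for each person keeps both sweat and adhesive off. Compare readings with and without it first, and save it for the next study if it shifts them.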